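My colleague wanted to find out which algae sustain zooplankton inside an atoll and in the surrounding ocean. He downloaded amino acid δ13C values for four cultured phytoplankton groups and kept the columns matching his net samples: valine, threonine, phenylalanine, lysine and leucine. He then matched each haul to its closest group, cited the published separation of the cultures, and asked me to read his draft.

Keeping the matching columns is routine, but the separation he cites included isoleucine. Without it, diatoms and prasinophytes overlap, potentially hiding the very difference between atoll and ocean that he seeks. Omitting lysine instead would leave four distinct groups.

As the evidence is limited to one library, he should fit discriminant models to the cultures with and without isoleucine, centring each sample on the relevant panel's mean, and count leave-one-out confusions between those two groups. If these are frequent, he needs isoleucine measurements or a single combined category.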